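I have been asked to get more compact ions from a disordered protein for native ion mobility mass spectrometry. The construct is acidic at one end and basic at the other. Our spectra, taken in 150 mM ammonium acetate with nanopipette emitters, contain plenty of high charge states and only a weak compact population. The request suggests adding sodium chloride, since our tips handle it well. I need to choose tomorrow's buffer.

Those ends probably attract each other, and salt would screen the attraction. The chain would open before spraying, giving higher charges and more extended ions. Any tightening by sodium adducts is too small to compensate. Ammonium acetate screens too, however volatile it is, so I count it in the ionic strength, I = ½Σcᵢzᵢ², summing concentration times charge squared over all ions. I will drop to about 20 mM and omit NaCl. The evidence comes from one protein, so I will check the compact fraction across all charge states in both buffers.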